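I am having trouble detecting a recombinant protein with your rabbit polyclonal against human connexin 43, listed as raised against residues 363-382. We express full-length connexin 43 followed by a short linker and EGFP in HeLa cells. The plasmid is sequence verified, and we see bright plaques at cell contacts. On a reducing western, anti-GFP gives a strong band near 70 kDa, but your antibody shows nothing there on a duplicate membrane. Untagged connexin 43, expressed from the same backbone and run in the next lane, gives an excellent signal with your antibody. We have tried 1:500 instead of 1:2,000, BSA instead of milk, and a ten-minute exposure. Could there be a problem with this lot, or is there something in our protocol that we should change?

The most likely explanation is that the EGFP fusion prevents the antibody from recognising its epitope. Your excellent signal with untagged connexin 43 shows that the lot and your protocol are working, and the 70 kDa anti-GFP band shows that the fusion is expressed and transfers.

Residues 363-382 are the last 20 amino acids of connexin 43. Antibodies raised against a terminal peptide, even polyclonals, can depend heavily on the free carboxyl end, which is lost when a linker is attached. Denaturation cannot restore it, so I would not spend more time on dilution, blocking or exposure.

Please check your plasmid map to confirm that no terminal residues were removed by design along with the stop codon. After that, the best option depends on your aim:

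- To detect only the fusion, continue with anti-GFP.
- To compare tagged and untagged protein, use an antibody against the N terminus or cytoplasmic loop. Check the stated immunogen, because many connexin 43 antibodies target the same tail as ours. A band near 70 kDa with this second antibody would also support the diagnosis.
- To keep using this antibody, express untagged connexin 43 with EGFP from an IRES or separate promoter, although you will lose the fluorescent plaques. Avoid placing a 2A peptide after the connexin, as it leaves extra residues on the tail. Moving EGFP to the N terminus should restore detection, but can disrupt channel function.

To exclude a difference between the duplicate membranes, reprobe the one that gave no fusion signal with anti-GFP, ideally from another host species. When testing a new antibody, run untransfected, untagged and fusion lysates together at about 20 µg each.

The free C terminus is also needed for binding ZO-1, so C-terminal fusions can form unusually large plaques. If you are studying plaque size or turnover, confirm key findings with your untagged construct.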